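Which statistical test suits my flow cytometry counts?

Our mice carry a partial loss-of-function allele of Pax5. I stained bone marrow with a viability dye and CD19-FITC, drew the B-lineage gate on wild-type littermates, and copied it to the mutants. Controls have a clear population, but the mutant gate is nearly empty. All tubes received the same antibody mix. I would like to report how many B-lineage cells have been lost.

**Accepted answer:** Check what the gate misses before choosing a test. PAX5 activates Cd19, so mutant cells may carry less CD19 and sit among your negative events. A shared antibody mix and clean littermate plots only demonstrate detection of normal expression.

1. Optimize on mutant marrow, which matters most. Try a titrated CD19 antibody with a brighter fluorophore, such as PE, and define background with a fluorescence-minus-one control.
2. Confirm that it detects mutant B-lineage cells at a stage or site where they persist.
3. Identify candidates independently, using B220 with additional lineage markers or a lineage reporter. B220 alone is not specific, and other PAX5 targets may also be reduced.
4. Run the final panel on both genotypes and calculate cells per femur as the gated fraction of live cells multiplied by total live cells per femur.
5. Report CD19 intensity separately, using identical staining and instrument settings.

The population may really be smaller, but dimness could exaggerate its loss. At present, you can say only that few CD19-positive cells were detected with this panel.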